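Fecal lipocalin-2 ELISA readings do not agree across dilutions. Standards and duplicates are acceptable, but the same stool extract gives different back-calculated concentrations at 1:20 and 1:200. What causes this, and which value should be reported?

Matrix interference is the usual cause, making 1:200 the better value, provided it falls well within the standard curve. The raw absorbances help distinguish the possibilities.

- If both are in range and 1:20 gives the lower concentration, stool components are probably suppressing binding. Respin and dilute further.
- If 1:20 is near or above the top standard, it is saturating, so use 1:200.
- If 1:200 is near the blank, dilution is multiplying noise, so use 1:20.

To confirm, run twofold dilutions from 1:20 to 1:1,280 in the standard diluent, with a spike looking for 80 to 120% recovery. Report the mean of consecutive in-range dilutions agreeing within 20%, as ng per gram of stool. If none agree, re-extract instead of averaging. Make 1:200 in two steps, since duplicates from one tube conceal pipetting errors.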